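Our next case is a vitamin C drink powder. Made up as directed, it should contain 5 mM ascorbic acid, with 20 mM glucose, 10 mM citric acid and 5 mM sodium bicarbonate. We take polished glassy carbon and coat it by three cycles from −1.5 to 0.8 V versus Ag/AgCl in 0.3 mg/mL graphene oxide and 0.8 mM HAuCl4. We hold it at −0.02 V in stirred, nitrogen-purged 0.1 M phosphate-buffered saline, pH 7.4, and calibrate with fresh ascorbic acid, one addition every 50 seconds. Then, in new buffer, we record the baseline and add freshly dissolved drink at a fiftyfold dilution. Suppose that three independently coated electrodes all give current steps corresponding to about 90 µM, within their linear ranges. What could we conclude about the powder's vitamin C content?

The coating contains gold, which can catalyse glucose oxidation, and our drink has four times as much glucose as ascorbic acid. We therefore ask whether some of the step belongs to the sugar. After dilution we have 0.4 mM glucose, 0.2 mM citrate and 0.1 mM bicarbonate. Glucose oxidation on gold is vigorous in alkali, but it is sluggish at pH 7.4 and strongly suppressed by the chloride in our saline. At −0.02 V its contribution will be negligible beside that of the readily oxidised ascorbate. Citrate and bicarbonate do not oxidise at this potential, are too dilute to shift the pH of 0.1 M buffer appreciably, and add little adsorption to a surface already bathed in chloride and phosphate.

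We can thus assign the step to ascorbate. Multiplying 90 µM by fifty gives 4.5 mM in the prepared drink, or about 0.79 g/L. With three independent electrodes agreeing, we conclude that the powder supplies about 90% of its stated vitamin C.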